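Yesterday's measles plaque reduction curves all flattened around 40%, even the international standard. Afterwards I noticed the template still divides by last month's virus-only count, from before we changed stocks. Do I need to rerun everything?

Probably not. The wrong denominator is a calculation error, and your raw plaque counts are unaffected. Replace it with the mean of yesterday's virus-only wells and recalculate percent reduction as 100 × (1 − sample count / virus-only count).

Do check which end of the curves flattened. If they level off at 40% reduction in the most dilute wells, the template explains it neatly: a new stock giving 30 plaques where the old one gave 50 would show 40% reduction with no antibody at all. The same goes for curves that top out at 40% of control plaques. But if reduction never exceeds 40% even in the most concentrated serum, the denominator is unlikely to be the whole story, since a well with no plaques reads 100% whatever you divide by.

The raw counts for the standard will tell you in minutes. If its strongest wells are clear or nearly so, the virus-only count is within your protocol's range, and the recalculated titer falls within your usual limits, keep the run and document the correction.

If those wells still contain many plaques, the new stock probably went in too concentrated, which crowded virus-only wells would confirm. In that case, retitrate it, dilute to your usual input, and check the standard alone before repeating the samples. You would also need to rerun if yesterday's assay had no countable virus-only wells.

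For next time, have the template calculate the denominator from each run's own control wells and stay blank until they are entered. Check any other runs analyzed since that number was typed in, too.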